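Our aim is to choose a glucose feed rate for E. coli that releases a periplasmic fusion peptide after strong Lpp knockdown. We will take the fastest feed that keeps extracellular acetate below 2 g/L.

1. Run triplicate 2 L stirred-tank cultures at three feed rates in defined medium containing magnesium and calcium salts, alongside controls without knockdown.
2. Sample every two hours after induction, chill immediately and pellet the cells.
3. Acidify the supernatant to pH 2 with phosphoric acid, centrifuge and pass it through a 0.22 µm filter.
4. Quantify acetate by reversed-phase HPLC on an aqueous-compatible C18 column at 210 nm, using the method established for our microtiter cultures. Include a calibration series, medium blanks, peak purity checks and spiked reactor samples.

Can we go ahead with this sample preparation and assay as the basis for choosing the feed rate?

The decision turns on 2 g/L acetate, or about 33 mM, which should give an ample signal at 210 nm. Sensitivity does not worry me, so my question is whether a dense, leaky reactor culture could distort a measurement that worked in microtiter plates.

Strong Lpp knockdown loosens the outer membrane, so I expect more protein, vesicles and lipopolysaccharide in the supernatant, along with the peptide. Acidification and centrifugation should remove much of the protein, although some soluble material and small vesicles will pass the filter. Acetic acid elutes early under aqueous conditions, while most peptides and lipids are retained much longer. Any fouling serious enough to matter should show as altered retention, peak shape or recovery in the spiked reactor samples.

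I also wonder whether fragile cells could release acetate during chilling and pelleting. The magnesium and calcium should help stabilize the outer membrane, and acid is added only after the cells are gone. More decisively, acetate already crosses membranes readily, and the cells occupy a small part of the sample volume, so leakage should add little against this threshold. Immediate chilling limits further production or consumption.

Faster feeding could produce other organic acids that absorb at 210 nm. Medium blanks would miss these, and spike recovery alone would not expose a hidden peak. However, the usual fermentation acids are generally separable on this kind of column, and the peak purity checks and controls without knockdown give further ways to notice interference. An unnoticed contaminant would have to overlap acetate closely and be strong enough to change which feed passes, which I think unlikely.

The preparation itself should preserve acetate. At pH 2 it is protonated, as the separation requires, but it remains very soluble and loses little to evaporation from capped vials. The medium's salts should not precipitate it. Sampling every two hours in triplicate should also capture the sustained accumulation expected from overfeeding.

I am fairly confident that the preparation and assay are fit for this decision, and the checks already listed address the ways the reactor samples could mislead. Go ahead as written, and take the fastest feed that stays below 2 g/L in the knockdown cultures.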